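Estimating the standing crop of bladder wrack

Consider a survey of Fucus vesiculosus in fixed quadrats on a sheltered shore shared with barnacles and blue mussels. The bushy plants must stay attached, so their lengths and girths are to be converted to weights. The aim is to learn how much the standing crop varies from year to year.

A hasty estimate could report a good year for mussels as a good year for wrack. In the related Ascophyllum, length × maximum circumference² predicts harvested mass best, but field experience suggests that mussels enlarge that circumference and make shoots hard to part without snapping. Squaring turns 10% extra girth into 21% extra mass.

For bladder wrack, borrow a workable alternative, though the error it removes has not been established. On plants over 10 cm, measure from holdfast to longest tip, then pass the tape around all shoots 2–3 cm above the holdfast at constant tension. Take length alone for plants of 2–10 cm, count smaller ones, and note fouling.

Measure, harvest, clean and weigh bladder wrack from outside the quadrats. Regress log mass on log(length × basal circumference), or on log length for the small class. Back-transform with a bias correction, sum, and divide by quadrat area.

The fit may be looser, as it is in Ascophyllum. Because settlement varies between years, accept that cost and include the basal reading in every survey from the outset.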